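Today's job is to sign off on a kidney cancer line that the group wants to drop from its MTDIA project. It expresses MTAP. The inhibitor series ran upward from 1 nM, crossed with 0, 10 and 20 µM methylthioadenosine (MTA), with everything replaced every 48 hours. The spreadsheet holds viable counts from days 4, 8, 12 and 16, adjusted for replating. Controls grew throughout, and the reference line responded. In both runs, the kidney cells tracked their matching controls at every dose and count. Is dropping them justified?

What could make this negative misleading? With MTAP inhibitors, my main concern is an exposure that ends too soon. A line can show nothing for six days and then be inhibited at nanomolar doses by day 12, perhaps because extra MTAP protects it at first. A responding reference line would not rule that out, since it may simply react faster.

These counts run through day 16, so the cells have already had more than the 12 days I would request. They also had MTA at up to 20 µM, regularly renewed, so loss of their own MTA into the medium does not explain the result. The controls kept expanding, which means growth inhibition had room to show. Finally, the ratio of treated to control counts stays near one at the late readings, leaving no downward trend to follow.

I can take the flat curves at face value, and no further run is needed. I will drop the line and write, "Nonresponsive through day 16 with up to 20 µM MTA, with no IC50 reached in the tested range."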